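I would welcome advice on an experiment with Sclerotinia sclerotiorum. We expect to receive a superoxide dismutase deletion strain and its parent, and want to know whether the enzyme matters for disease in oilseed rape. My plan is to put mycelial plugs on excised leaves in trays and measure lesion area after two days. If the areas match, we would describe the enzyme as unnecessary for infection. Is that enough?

Include leaves on living plants before making that claim. In Botrytis cinerea B05.10, mutants lacking SOD1 look nearly normal on detached tomato but are clearly weaker on attached bean, Nicotiana benthamiana and Arabidopsis. The cause could be the host or the detachment, and the pattern is not established for Sclerotinia, so treat this as a starting design with its own check.

Inoculate mutant and parent simultaneously on excised and attached leaves of same-age oilseed rape, and on attached leaves of other susceptible hosts, such as bean and Arabidopsis. Cut identical plugs from colony margins of equal age. Begin with three runs, five plants per host and at least three inoculations per plant and strain. The Botrytis scoring time is 60 hours, but read yours earlier if the parent would reach the leaf edge.

Fit a strain × assay interaction, allowing for run and plant. Comparing the two rape assays checks your trays directly. Keep the trays if they reveal a defect equally well, and call the enzyme unnecessary only if the attached leaves also show none.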